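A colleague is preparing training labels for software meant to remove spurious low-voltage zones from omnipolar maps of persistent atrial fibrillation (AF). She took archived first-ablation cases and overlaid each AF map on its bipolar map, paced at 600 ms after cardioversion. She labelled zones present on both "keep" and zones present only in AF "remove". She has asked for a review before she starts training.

Software trained on these labels would learn to erase reproducible abnormalities. Some atrial tissue gives normal voltage when driven slowly and low voltage at rates approaching AF. Perhaps nine in ten of the "remove" zones would return with rapid pacing, although that estimate rests on limited evidence and she should check it in her own cases.

She should relabel those archived zones as indeterminate, then obtain cases mapped before ablation at both 600 and 250 ms. The catheter, settings and pacing site must match, with similar point density and only beats with 1:1 capture accepted.

After pairing points within 3 mm, she should apply a 0.5 mV cutoff throughout. An AF zone that stays low at 600 ms gets the label fixed. One that is normal at 600 ms but low at 250 ms is functional, and one that is normal on both is unconfirmed.

Only the last group contains candidates for removal, and even these are not proven artefacts. Training should wait for the new labels.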